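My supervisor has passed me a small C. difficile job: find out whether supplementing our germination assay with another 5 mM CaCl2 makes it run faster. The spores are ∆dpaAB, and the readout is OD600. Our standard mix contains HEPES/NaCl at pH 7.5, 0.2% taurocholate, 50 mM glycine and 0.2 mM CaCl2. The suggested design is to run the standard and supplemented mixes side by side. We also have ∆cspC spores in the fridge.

I should run the side-by-side comparison as suggested, with our standard mix as the control. Calcium controls become misleading when they are depleted, because germination appears to need low-micromolar calcium, probably as a cofactor, quite apart from its co-germinant effect. A chelated control loses both and exaggerates the importance of the signal. Here every well contains at least 0.2 mM CaCl2 and no chelator, so any trace need is met on both sides. An EGTA titration would add nothing to this decision.

First, I will prepare one batch of standard mix and split it. One half gets the extra 5 mM CaCl2, and the other gets the same volume of water.

Second, I will lay out replicate wells of each, plus spore-free blanks to reveal any cloudiness. I will also put ∆cspC spores in both mixes to see how much of the optical change comes from settling.

Third, I will add spores to the same starting density, begin reading immediately, and follow OD600 at a constant temperature for at least an hour, continuing if the curves are still falling.

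Fourth, I will subtract the blanks, divide each trace by its initial value, and allow for the drift in the nongerminating wells. Spores without dipicolinate lose only about a third of their optical density when fully germinated, so I will judge progress against that. If a response is too small to trust, I will check it by pro-SleC cleavage.

Finally, I will compare the steepest slopes and the time taken to reach the same drop, then repeat with independent spore preparations.

A reproducibly earlier or steeper fall with the supplement will mean that extra calcium speeds up our assay. If the curves overlap, we can keep the current recipe. I will report the answer for this strain and buffer.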